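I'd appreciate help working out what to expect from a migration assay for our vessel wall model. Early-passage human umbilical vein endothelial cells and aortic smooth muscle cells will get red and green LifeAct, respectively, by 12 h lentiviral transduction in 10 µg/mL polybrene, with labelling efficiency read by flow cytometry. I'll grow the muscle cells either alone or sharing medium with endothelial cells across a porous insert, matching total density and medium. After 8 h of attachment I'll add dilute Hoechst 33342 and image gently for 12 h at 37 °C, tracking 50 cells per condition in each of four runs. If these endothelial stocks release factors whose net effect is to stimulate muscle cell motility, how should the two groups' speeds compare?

I start with how the signal reaches the muscle cells. Soluble factors cross a porous insert readily, and with medium shared during attachment and imaging, they have 8 to 20 hours to accumulate and act. Motility responses usually develop within hours, so that window seems adequate.

I do wonder whether lentiviral labelling could change the cells enough that they no longer represent the originals. Polybrene can stress primary cells, and high LifeAct expression can alter actin dynamics and shape. To erase the difference, though, labelling would have to largely abolish either endothelial secretion or the muscle cells' response. That seems unlikely after one 12 h exposure and normal recovery. Integration sites vary from cell to cell, so they should not shift the identity of a pooled population, and both groups use the same labelled muscle cells. I would expect at most a modest shared change in baseline speed.

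Next I consider Hoechst, which can slow cells under repeated short-wavelength illumination. It would take substantial damage to flatten the response, and dilute dye with gentle imaging for 12 h makes that improbable. I also think about crowding, because matching total density could leave fewer muscle cells on the imaged surface in co-culture. That would matter mainly if the monoculture were crowded enough to restrict movement. For individually moving, subconfluent cells it should be minor, and the nuclear images will show the local density directly.

So I expect the muscle cells sharing medium with endothelial cells to move faster on average than those grown alone, with longer paths over the 12 h. The size depends on how potent the released factors are, but my rough guess is tens of percent, with overlapping single-cell speeds and higher co-culture means across the runs.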